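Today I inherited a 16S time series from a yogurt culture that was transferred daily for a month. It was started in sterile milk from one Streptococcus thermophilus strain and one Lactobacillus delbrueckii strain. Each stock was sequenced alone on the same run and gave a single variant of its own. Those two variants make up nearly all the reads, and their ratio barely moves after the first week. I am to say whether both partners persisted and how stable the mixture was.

The main thing is to assign each variant to the stock that produced it and follow the two as separate organisms.

A ratio this steady would make me hesitate in a community of unknown membership. There it could mean either two species keeping pace or two different 16S copies in one cell, and I would need taxonomy and whole-genome searches to choose. Here each strain was sequenced by itself and yielded only its own variant. I already know which cells each sequence belongs to, so I can skip those searches.

I will check the blanks, drop failed libraries, and plot each variant's share of the reads against transfer number. Then I will fit a trend to the log ratio after the first week, allowing for correlation between successive transfers. A month of dilution would have removed DNA left over from the inoculum, so abundant reads at the end mean continued growth.

If the plots bear out the description, I will report that both partners persisted at a stable relative abundance. I will call the values read fractions, since copy number and extraction efficiency affect them.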